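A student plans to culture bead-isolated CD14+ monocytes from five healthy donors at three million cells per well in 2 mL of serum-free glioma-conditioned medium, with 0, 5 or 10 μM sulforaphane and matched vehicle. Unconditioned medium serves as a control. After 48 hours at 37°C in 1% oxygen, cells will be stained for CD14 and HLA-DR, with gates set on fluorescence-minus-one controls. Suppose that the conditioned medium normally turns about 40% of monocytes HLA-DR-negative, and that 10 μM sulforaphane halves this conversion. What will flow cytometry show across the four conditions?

Let's follow the monocytes from the well to the plot. Each cell can keep its HLA-DR, lose it, die or stay stuck to the plastic, and we count only those we recover.

Could sulforaphane lower the HLA-DR-negative fraction simply by killing cells? It reacts with thiols, and serum-free medium offers little protection. But indiscriminate death leaves the percentage unchanged. To turn 40 negative cells among 100 into 20%, we would have to kill 25 of those 40 while sparing all 60 positive cells. That is very selective killing for a dose range that generally induces protective responses in monocytes, especially at this high cell density. Some loss is plausible, but it is unlikely to explain a halving.

Next comes harvesting, where adherent cells could be left behind. We would again need a large, treatment-dependent bias to erase the effect, and collecting both floating and attached cells deals with it. At the cytometer, a viability dye keeps dead cells out, particularly in the unconditioned wells, where survival may be poorest. We should also record total live monocytes, so that any fall in CD14 does not silently change our denominator.

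We therefore expect mostly CD14-positive, HLA-DR-positive cells in unconditioned medium, with only a small negative fraction. Conditioned medium with vehicle should give about 40% HLA-DR-negative cells, and 10 μM sulforaphane about 20%, or slightly more if some were negative at baseline. The 5 μM condition will probably fall between them, at roughly 30%, although the information given does not fix that value.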